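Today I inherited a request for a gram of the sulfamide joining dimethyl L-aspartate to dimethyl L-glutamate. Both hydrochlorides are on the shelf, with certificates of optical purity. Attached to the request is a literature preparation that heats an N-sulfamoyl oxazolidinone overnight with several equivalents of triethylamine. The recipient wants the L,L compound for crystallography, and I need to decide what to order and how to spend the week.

Those certificates only describe what enters the flask. Both partners have acidic α-hydrogens, and overnight base and heat could leave me with two sets of NMR signals of similar height. Publication is no guarantee against that. The deprotonation explanation is unproven, but avoiding those conditions looks easier than separating diastereomers.

So I'll order sulfuryl chloride. On day one, I'll heat 3.3 equivalents with the aspartate salt, 2 M in acetonitrile, at 60 °C to reflux for 24 hours, base-free and vented through an acid gas trap. On day two, I'll evaporate, stir in ether for an hour, filter and concentrate. That sulfamoyl chloride goes directly into dichloromethane at 0.14 M with 1.1 equivalents of glutamate salt. Once it is on ice, I'll add 1.3 equivalents of triethylamine, topping up cold towards 2.1 if it stalls. It gets half an hour at room temperature, 1 M hydrochloric acid and brine washes, and a column.

I'll save some crude and compare both samples by HPLC against an L,D reference. Paired carbon peaks will count as possible epimer until shown otherwise.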